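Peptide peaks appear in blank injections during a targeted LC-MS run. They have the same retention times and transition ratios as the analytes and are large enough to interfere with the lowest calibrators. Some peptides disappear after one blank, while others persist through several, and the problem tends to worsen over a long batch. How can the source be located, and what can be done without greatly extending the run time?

This is most likely carryover. Peptides that clear after one blank usually come from the needle, loop or injection valve, while persistent ones that accumulate suggest the trap, guard or analytical column. You may well have both.

To locate it, inject the top calibrator followed by three fresh blanks from separate vials. A falling signal confirms carryover, whereas a steady one suggests contamination. Then repeat the calibrator and run a second gradient without injecting or switching the valve, with the autosampler bypassed. Peaks in that gradient implicate the column or trap, while peaks that return only on injection implicate the autosampler.

- For the autosampler, wash the needle inside and out with equal parts water, acetonitrile, methanol and isopropanol containing 0.1% formic acid. Follow with weak wash to protect early peaks. This can usually run during the gradient. If it fails, inspect the needle seat and rotor seal.
- For the column or trap, replace the long organic hold with two or three rapid cycles between about 5 and 90% B, which often clean better in similar time. Keep the trap in line and preserve re-equilibration, raising the flow if pressure allows. Replace a dirty guard and remake poorly seated fittings. For stubborn peptides, try 50 to 60 °C within the column's rating, or a less retentive phase.
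- For a steady background, replace the diluent, vials and wash solvents. Peaks that grow with blank injection volume implicate the blank itself, while growth with longer equilibration points to mobile phase A.

Check the fix at the end of a realistic batch, aiming for blanks below 20% of the lowest calibrator's response and 5% of the internal standard's. If a peptide still fails, lower the top calibrator and dilute high samples, or quantify a less sticky peptide from that protein. Meanwhile, run calibrators in ascending order, place blanks after expected high samples, and reinject any low sample that follows an unexpectedly high one.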